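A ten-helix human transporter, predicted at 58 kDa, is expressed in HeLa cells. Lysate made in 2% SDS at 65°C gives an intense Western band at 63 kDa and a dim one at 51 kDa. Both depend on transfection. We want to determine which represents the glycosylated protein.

Mobility depends on bound SDS, which hydrophobic helices bind atypically, so glycosylated monomer could run at 51 kDa. Those helices can also aggregate irreversibly in heated SDS, sometimes forming a dominant band only about 25% higher. Since 51 × 1.25 ≈ 64, position cannot distinguish aggregate from glycoform.

However, glycans are attached before lysis, whereas these aggregates arise afterward. It follows that we should vary the handling. Extract the same cells' membranes in 1% dodecyl maltoside at 4°C, denature unheated, and compare lanes. An upper band that gives way to the lower is probably aggregate.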